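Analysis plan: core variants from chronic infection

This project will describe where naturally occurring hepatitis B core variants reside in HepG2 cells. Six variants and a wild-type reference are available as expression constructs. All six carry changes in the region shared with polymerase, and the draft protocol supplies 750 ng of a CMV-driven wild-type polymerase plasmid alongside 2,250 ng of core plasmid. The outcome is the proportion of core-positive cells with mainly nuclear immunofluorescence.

The draft supplies polymerase at 1:3 from a strong promoter. Because abundant polymerase tends to retain core in the cytoplasm, modestly nuclear variants could be misclassified as normal.

We will therefore reduce the mass ratio to below 1:5, which means less than 450 ng for 2,250 ng of core plasmid. That guide derives from Huh7 experience and lacks a published dose-response curve. A HepG2 pilot will test a nuclear mutant with 0, 75, 150 and 300 ng polymerase, keeping core constant and equalizing DNA with empty vector. A downward trend in nuclear staining will lead us to adopt a lower dose.

The reference will be characterized across doses and times, since wild-type core can be nuclear before much has accumulated. All contrasts will share dose, time point and antibody, and Western blots will assess whether expression is comparable.

About 500 positive cells per coded sample will be classified in each of three independent experiments. We will report a variant as shifted when it differs from wild type in the same direction with and without added polymerase.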